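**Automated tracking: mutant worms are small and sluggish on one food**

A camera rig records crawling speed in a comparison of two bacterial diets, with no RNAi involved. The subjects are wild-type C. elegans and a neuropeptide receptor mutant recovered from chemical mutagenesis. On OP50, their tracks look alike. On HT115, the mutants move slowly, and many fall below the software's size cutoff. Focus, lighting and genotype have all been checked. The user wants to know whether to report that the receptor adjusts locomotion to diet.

**Possible cause:** The strain may carry a second mutation that is almost harmless on OP50 and disabling on HT115. The damaged copper importer gene *chca-1* in stock RB2355 behaves this way. Genotyping the receptor cannot exclude such a passenger.

**Check:** Obtain an independent receptor null, preferably a CRISPR deletion in your wild type. Put bleached eggs of both mutants and wild type on each food. Keep the HT115 pure, since a lawn containing 1% OP50 can conceal the fault. Time growth to mid-L4 by eye, using three replicates of more than 50 worms and allowing at least five days. Then track animals at matched stages.

**Remedy:** If only the original strain struggles, suspect its background. Switch alleles, or outcross and retain homozygous lines that match the new null on pure HT115. Recovery with 10 µM copper chloride suggests copper deficiency without identifying a gene. This warning rests on one stock, so other causes are possible. If both alleles struggle and a wild-type receptor transgene rescues them, report the diet effect as real.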